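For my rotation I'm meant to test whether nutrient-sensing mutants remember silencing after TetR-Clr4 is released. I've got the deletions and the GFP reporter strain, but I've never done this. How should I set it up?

Establish silencing without tetracycline, add it to release TetR-Clr4, and follow the GFP-off fraction by flow cytometry. Check each mutant's starting silencing first. Although git3Δ and low glucose lower the anti-silencing factor Epe1, both can weaken this reporter's silencing before release, for unknown reasons, which can masquerade as forgetting.

Also check whether your reporter strain is epe1+ or epe1Δ. Wild type forgets quickly, so it reveals improved memory, whereas epe1Δ remembers and can reveal defects.

- Cross in the deletions and confirm the deletion, reporter and tether by PCR. Keep three independent isolates of each.
- Include the parent, epe1Δ as a memory control, a no-GFP strain and an unsilenced reporter strain.
- Grow in YES at 30 to 32°C and compare whole histograms with the parent's at time zero. If a mutant starts brighter, report a silencing defect with memory unresolved. Dividing by the starting off fraction can't correct for different starting chromatin. If there's a distinct off population, consider sorting and testing that subset.
- Split each culture with and without tetracycline, using your lab's dose or about 2.5 µg/ml. Protect it from light and include it at every dilution.
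- Sample at 0, 6, 24, 48, 72 and 96 hours, collecting about 20,000 single cells with fixed settings.

Keep cultures below about OD600 0.8, since starvation itself affects these pathways. Record every dilution and plot the off fraction against generations, because slow growth can masquerade as memory. Gate for size too, as small mutants can look dimmer.

Pilot the controls while your crosses are going, then confirm any hits by H3K9me2 ChIP.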